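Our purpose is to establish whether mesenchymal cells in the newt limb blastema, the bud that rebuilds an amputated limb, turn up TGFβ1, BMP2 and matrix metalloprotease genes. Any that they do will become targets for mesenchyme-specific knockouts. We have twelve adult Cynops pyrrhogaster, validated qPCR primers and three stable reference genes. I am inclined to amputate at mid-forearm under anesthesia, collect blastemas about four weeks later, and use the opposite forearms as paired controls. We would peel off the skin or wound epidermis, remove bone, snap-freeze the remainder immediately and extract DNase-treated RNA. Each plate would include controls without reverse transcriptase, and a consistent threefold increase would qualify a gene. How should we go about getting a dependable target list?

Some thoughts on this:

Can twelve animals resolve a threefold rise? That is about 1.6 cycles. If paired differences scatter by one cycle, the standard error is about 0.3, so the threshold sits more than five errors from zero. Noise is no obstacle, and DNase with the controls lacking reverse transcriptase covers genomic DNA.

What about leftover wound epidermis, which is rich in metalloprotease transcripts? If it supplied one percent of the RNA at fifty times the control level, the reading would rise about 1.5-fold. Careful peeling should usually keep that below the cutoff.

But is everything under the skin mesenchyme? Blood remains, and newt red cells are nucleated and make messenger RNA. In this species they can express TGFβ1, BMP2 and metalloproteases, and they gather in the regenerating limb, though results on this differ between laboratories. Macrophages add further TGFβ1 and protease transcripts. The control forearm, stripped of skin and bone, is largely muscle, so I would be comparing very different mixtures of cells.

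Could that reach threefold? Suppose blood cells supply one percent of control RNA and ten percent of blastema RNA, and express a target at fifty times the level in other cells. The control gives 0.99 plus 0.5, about 1.5, and the blastema gives 0.9 plus 5, or 5.9. Those figures are only illustrative, but they yield a fourfold rise with no change in any mesenchymal cell. It would recur in every animal, and neither pairing nor stable references would expose it. Perfusion might help, but would leave cells trapped outside the vessels.

I think there is a substantial risk of knocking out genes in cells that never turned them up. Use the qPCR as a screen, but fix three of the twelve limb pairs for in situ hybridization, with markers distinguishing mesenchyme from red cells and macrophages. A gene should make the knockout list only if it passes the threshold in the other nine and its transcript visibly increases within mesenchymal cells compared with those of the intact limb.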